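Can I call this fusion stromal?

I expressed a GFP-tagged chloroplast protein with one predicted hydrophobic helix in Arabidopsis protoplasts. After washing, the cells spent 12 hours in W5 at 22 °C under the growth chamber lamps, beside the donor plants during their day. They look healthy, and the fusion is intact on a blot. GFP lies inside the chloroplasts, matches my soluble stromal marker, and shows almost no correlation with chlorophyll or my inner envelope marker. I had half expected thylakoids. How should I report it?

Most people would start by comparing the fusion with the markers and naming the compartment it matches. Here that gives the right reading, so report it as stromal.

That reading becomes unsafe when protoplasts have been incubated in darkness. Import carries on, but thylakoid delivery can stall, so even a very hydrophobic protein may look like a stromal resident. One would then need illuminated cells before assigning a destination. Yours already spent the whole incubation under growth lamps during the plants' day, so that explanation does not apply and there is no reason to add a light treatment.

Finish the ordinary analysis. Take roughly 16 healthy cells, unmix GFP from chlorophyll if your microscope permits, and give the mean and spread of the Pearson correlations with chlorophyll and each marker. Include the envelope comparison, because low chlorophyll overlap alone would leave that compartment open. State the incubation conditions and write that the fusion localizes to the stroma in protoplasts. A predicted helix is not enough to overrule those images.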